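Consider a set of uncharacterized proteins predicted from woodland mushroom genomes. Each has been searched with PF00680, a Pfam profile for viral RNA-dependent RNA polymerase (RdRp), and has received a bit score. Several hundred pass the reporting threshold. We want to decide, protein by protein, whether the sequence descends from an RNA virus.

A profile learns from its alignment, and this profile's alignment has included reverse transcriptase (RT) relatives. For protein x, the score is approximately

S = log2[P(x | mixed family) / P(x | background)].

Both RdRps and RTs can beat background handsomely, so raising the threshold cannot reliably separate them. We need RT in the denominator.

Therefore, build a tree of the source alignment, identify RdRp and RT groups from characterized members, and, if both occur, train a profile on each. Subtraction cancels the shared background:

S(RdRp) − S(RT) ≈ log2[P(x | RdRp) / P(x | RT)].

Retain positive differences for further validation, leaving values near zero undecided.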